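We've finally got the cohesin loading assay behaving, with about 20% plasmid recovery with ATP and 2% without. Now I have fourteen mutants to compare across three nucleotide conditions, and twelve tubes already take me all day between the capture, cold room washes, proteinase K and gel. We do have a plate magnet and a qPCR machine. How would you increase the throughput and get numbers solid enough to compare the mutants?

I'd move the assay to magnetic beads in a 96-well PCR plate and replace the gel with qPCR. Fourteen mutants, wild type and a no-cohesin control across three conditions make 48 wells, so one complete replicate fits into a day. Run it on three or four separate days.

- Keep the loading reaction unchanged. Array the proteins at equal concentration in strip tubes, then start and stop with a multichannel pipette. Pick a time before wild type plateaus, or slow mutants will look normal.
- Wash four or five times with 150 µL of your current buffers, keeping the plate on a cold block between magnet steps. Resuspend fully each time, and transfer to a fresh plate at the last wash to leave behind DNA stuck to the plastic.
- If any analog or mutation blocks hydrolysis, cohesin and its loader can hold plasmid in an intermediate that survives cold washes and passes the linear DNA control. In that case, split all the washed samples between two plates in 500 to 750 mM NaCl without nucleotide, and hold one at 32 °C for 60 minutes and one on ice. Wash again and rinse in low salt. Report the warm value as completed loading and the cold as total entrapment. The timing may need adjusting for your proteins, so check that wild type keeps its ATP signal while its ADP·BeF₃ signal falls toward background.
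- Elute in 30 to 50 µL of low-EDTA TE with 0.2 mg/mL proteinase K for 30 minutes at 50 °C, then inactivate for 10 minutes at 95 °C. Leave out SDS, which inhibits PCR.
- Dilute about 1:100 and run duplicate qPCRs with an amplicon near 100 bp. Make the standard curve from input plasmid given the same treatment, since topology and heating affect amplification.

First, split a few wild-type reactions, with and without ATP, between the old and new methods. Your tenfold window should appear as about 3.3 cycles. Include linearized plasmid, because qPCR can't distinguish it from circles. If background rises, add a wash and block the beads with BSA. If qPCR stays noisy, keep the plate washes and load a wide gel with multichannel-compatible combs.

Calculate percent input, then compare log-transformed values with each day's wild type, treating days as your replicates and correcting for multiple comparisons with Dunnett's test. Change the layout each time so that position doesn't track with mutant. Twofold differences should be clear, while 20 to 30% will be marginal. Confirm the interesting mutants by gel and check their protein recovery on the beads, since poor capture looks just like poor loading.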